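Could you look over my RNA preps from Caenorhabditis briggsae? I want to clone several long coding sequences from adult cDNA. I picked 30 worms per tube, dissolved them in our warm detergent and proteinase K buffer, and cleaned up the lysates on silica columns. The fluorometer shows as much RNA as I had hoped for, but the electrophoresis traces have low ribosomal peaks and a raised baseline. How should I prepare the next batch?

Such traces arise when RNA breaks into fragments that still register on a fluorometer. Your warm digestion is the likely source, probably because nucleases act while the worms slowly dissolve. Drop it entirely, since later cleanup repairs nothing. Put intact worms in 350 µL RLT with 1% beta-mercaptoethanol and a 5 mm steel bead, mill immediately for two 2-minute runs at 20–30 Hz, and column-purify the cleared lysate. Expect similar amounts of much longer RNA. This advice comes from C. elegans, so pilot the settings on your species and recheck the traces.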